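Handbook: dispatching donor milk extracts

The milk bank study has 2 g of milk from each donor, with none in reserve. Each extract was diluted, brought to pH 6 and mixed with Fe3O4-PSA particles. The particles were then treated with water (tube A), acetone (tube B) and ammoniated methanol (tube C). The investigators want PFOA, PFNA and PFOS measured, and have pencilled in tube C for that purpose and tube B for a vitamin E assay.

Acetone reached these particles before the ammonia did. Unlike a weak anion-exchange cartridge, Fe3O4-PSA gives up long-chain PFAS to plain acetone within about 30 seconds.

1. Reassign tube B to PFAS analysis. It probably contains most of the analytes, and tube C alone could wrongly suggest little or no exposure.
2. Hold the vitamin assay until the investigators agree on a portion. Fat-soluble compounds probably share tube B, so either divide it by measured volume or give one analysis priority.
3. Pack B in polypropylene with no PTFE liner, because fluoropolymers can contaminate the sample.
4. Store A and C. The distribution among tubes is inferred from limited evidence, and these samples cannot be replaced.
5. Before dispatch, put blanks and spiked control milk through the same sequence and measure all three tubes. Add labelled standards after elution, as earlier addition masks losses.
6. Calculate each tube's recovery as 100 × (amount found − unspiked amount) / amount added, allowing for the aliquot. Pay to analyse donor tubes A or C only if the controls justify it.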